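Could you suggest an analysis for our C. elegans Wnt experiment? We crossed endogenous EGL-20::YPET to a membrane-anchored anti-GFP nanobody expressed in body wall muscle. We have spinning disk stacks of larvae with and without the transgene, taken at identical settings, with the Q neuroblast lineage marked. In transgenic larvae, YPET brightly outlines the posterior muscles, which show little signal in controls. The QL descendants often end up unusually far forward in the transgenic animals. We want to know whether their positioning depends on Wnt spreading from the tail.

A hasty verdict that nanobody traps are unreliable would discard a usable experiment and send you off building strains you do not need. The worry applies when a compatible tag is the only evidence of capture. This kind of trap can fail to collect the FGF EGL-17, for example, leaving normal migration that reveals nothing about dispersal. A sink made from the ligand's receptor is then worth building.

Your ligand, however, outlines the muscles specifically when the nanobody is present. That is direct evidence of capture, so keep the trap and analyse it in the usual way.

1. Match the larvae by developmental stage, and include only animals in which Q lineage migration should have finished when scoring final positions. This keeps a delay from being mistaken for misplacement.
2. Hide the genotypes and record each QL descendant's position against fixed landmarks along the body.
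3. Classify each animal as normal or displaced, and compare the proportions with Fisher's exact test. Count animals, since sister cells are not independent.
4. Document the muscle signal with identical display settings for both genotypes, removing gut autofluorescence in the same way for each.
5. To estimate how much supply was lost, measure YPET within target cell outlines at an early stage, avoiding overlap with the bright muscles. Compare cells at equivalent positions, because distance from the source affects uptake, and use a Mann–Whitney test.
6. Score the nanobody transgene in animals with untagged EGL-20, to check that it does not disturb migration by itself.

If the displacement holds up and requires both the tag and the trap, conclude that intercepting extracellular EGL-20 disrupts positioning, which supports a need for its spread. Some animals may remain normal because a trap need not remove all the ligand. That would not undermine the conclusion.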